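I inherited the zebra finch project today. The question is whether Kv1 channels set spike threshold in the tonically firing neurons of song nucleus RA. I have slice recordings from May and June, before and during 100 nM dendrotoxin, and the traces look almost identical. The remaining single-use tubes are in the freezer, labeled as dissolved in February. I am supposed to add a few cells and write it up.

February makes that stock months old at recording. Dendrotoxin may fade even frozen, so extra cells could just repeat a failed block. The four-week guideline is thinly supported, so I'll test directly: does a leftover tube, through our perfusion line, increase spontaneous inhibitory currents in rodent Purkinje cells? Success would support the recordings. Failure won't tell me when activity went, and I'll repeat with fresh toxin. I'll also restore each cell's control interspike voltage with steady current before comparing spikes, since depolarization could hide a threshold drop of only 1.5 to 4 mV.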